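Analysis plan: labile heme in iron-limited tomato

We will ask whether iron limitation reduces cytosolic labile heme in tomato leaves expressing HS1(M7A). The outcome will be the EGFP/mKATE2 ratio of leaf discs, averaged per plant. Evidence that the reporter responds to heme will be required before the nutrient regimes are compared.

Validation will use 24-hour treatments against matching buffers: 1 mM 5-aminolevulinic acid (20 mM Tris, pH 7.4, darkness) and 250 µM gabaculine (PBS). In Nicotiana benthamiana discs, these respectively lower and raise the ratio, whereas surfactant-free 0.5 mM hemin changes nothing detectably. Since laboratories disagree about hemin and tomato may behave differently, we will test all three. Hemin will qualify only if rinsed discs, after 24 dark hours, reproducibly read below vehicle and brief-dip controls. We will troubleshoot if nothing responds, and compare regimes once a control reliably shifts the ratio.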